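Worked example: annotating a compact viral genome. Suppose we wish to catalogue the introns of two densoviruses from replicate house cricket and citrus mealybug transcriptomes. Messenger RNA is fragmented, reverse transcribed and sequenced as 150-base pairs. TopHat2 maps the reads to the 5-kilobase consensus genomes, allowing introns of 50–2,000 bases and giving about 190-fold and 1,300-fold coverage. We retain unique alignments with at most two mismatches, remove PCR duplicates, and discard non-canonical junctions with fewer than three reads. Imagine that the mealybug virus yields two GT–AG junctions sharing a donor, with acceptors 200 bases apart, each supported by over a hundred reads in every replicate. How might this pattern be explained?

Two acceptors paired with one donor suggest alternative splicing, but I want to check that the aligner's assumptions suit this genome. TopHat2 was built mainly for large eukaryotic genomes, and it relies on a close reference, recognizable splice motifs and enough unique sequence on each side of a gap. A densovirus is compact, with overlapping genes and repetitive termini, but its transcripts are processed by the host spliceosome. I also have a consensus reference, suitable intron limits and 150-base reads, so the properties that matter are present.

Could read splitting still invent one junction? Short anchors or repeats can misplace a few reads, and a systematic error could recur across replicates. Here, however, it would have to misplace over a hundred unique, deduplicated, closely matching reads each time, onto an acceptor 200 bases away. That would take a substantial repeat, which would be obvious in a 5-kilobase sequence. The software might miss a rare or unusual intron, but that would not undermine these two.

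I also wonder about template switching during reverse transcription, or transcripts from deleted viral genomes. Either can resemble splicing, but neither has a particular reason to produce GT–AG boundaries twice from exactly the same donor. Reproducible canonical junctions at this abundance make both unlikely.

I would explain the pattern as alternative 3′ splice-site selection: one donor joins either of two acceptors, giving two mRNAs that differ by 200 bases. Because 200 is not a multiple of three, the two would enter the shared downstream sequence in different frames if translation starts upstream and continues through both junctions. That could give distinct proteins, although the positions of start and stop codons will decide it. I would annotate both introns, and expect RT-PCR with flanking primers to give two spliced products 200 bases apart, possibly alongside a longer unspliced one.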